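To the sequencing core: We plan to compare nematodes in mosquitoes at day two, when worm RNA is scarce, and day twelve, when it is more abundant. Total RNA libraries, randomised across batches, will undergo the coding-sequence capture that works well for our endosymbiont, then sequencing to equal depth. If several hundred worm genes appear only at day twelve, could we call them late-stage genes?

Reply: Batch effects come to mind first, but your randomisation deals with them. My concern is that you would compare absences between samples that enrichment may clean up unequally. The rarer a target, the more any surviving background crowds it out.

Day two is therefore where weak genes could vanish and be mislabelled as late. You couldn't yet draw that conclusion.

Even where bacterial capture gives 90% coding reads, a eukaryote may still need poly(A) selection. Without it, allow for heavy multimapping rRNA and just 20-30% countable worm reads, with day two at the bottom. With it, expect around half. We don't know the cause, and other facilities have mixed results, so send a day-two pilot. We will map all organisms jointly and keep multimappers to measure rRNA. Plan on poly(A)-selected libraries for the worm, compare stages at matched coding counts, and subsample to confirm that gene detection has levelled off at both.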